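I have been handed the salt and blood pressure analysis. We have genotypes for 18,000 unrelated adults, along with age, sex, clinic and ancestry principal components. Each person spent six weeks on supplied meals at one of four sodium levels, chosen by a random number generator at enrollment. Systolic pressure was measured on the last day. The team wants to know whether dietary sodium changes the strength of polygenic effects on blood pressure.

The step that matters most is choosing what to multiply the interaction score by, and here that should be the sodium level itself.

I would hesitate if people had chosen their own diets. Habitual intake is partly heritable, and blood pressure might modify the genetic effects on it. The exposure E would then contain a term g×Y, a genetic value times the outcome. Multiplying the interaction score by E would give roughly g²×Y, which predicts Y by construction, and robust standard errors would leave that bias in place. I would then put the exposure's polygenic score in the product, keep measured E as a main effect, and test both directions.

But a random number generator set these sodium levels. Neither genes nor blood pressure had any say, so the direction is known. A polygenic score for assigned sodium would be pure noise. I will run the usual analysis.

1. I will split participants 80:20 into discovery and target sets, and standardize pressure Y and assigned sodium E.
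2. For each variant dosage Gⱼ in discovery, I will fit Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E), adjusting for age, sex, clinic and ancestry.
3. In the target set, I will compute and standardize S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ.
4. I will fit Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×E) + covariates + ε.
5. I will test β₄ = 0 with robust standard errors, because the residual spread of pressure may differ between diets, which can inflate false positives.

The target set is modest, so I will simulate null and true interactions on our genotypes to check calibration and power before making much of a negative result. There is no reverse direction to test.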